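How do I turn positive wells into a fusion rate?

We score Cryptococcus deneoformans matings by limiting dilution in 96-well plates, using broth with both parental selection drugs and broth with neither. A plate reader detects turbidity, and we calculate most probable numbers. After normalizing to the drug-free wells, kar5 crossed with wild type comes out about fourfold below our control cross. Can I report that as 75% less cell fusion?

Your wells only turn positive if a fusion product multiplies, and you have removed a nuclear fusion gene in a species whose nuclei often merge soon after the cells do. Products left with separate nuclei carry both markers, yet may never cloud a well, even though the species can make dikaryons. A fourfold drop is about what you should expect with normal cell fusion, including when one parent is wild type.

Call your 0.25 relative recovery, R. To measure fusion, repeat the wild-type, one-mutant and two-mutant crosses with one parent fluorescent. At 24 hours, inspect about 100 pairs connected by conjugation tubes in each, and record the fraction glowing on both sides. Divide by the control fraction to get F.

An F near 0.25 would justify your claim. An F near 1 suggests that products grow out about a quarter as often (R/F), assuming equal pair formation. That loss is inferred, and its size may differ in broth, so look for unfused nuclei and watch whether individual products divide.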